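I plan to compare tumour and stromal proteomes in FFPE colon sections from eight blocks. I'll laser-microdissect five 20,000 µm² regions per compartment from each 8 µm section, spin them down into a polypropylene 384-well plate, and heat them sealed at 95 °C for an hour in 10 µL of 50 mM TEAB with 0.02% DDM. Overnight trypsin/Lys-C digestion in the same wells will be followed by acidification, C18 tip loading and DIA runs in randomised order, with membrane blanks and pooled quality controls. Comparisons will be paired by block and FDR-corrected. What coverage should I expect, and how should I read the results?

Each region is about 0.16 nL of tissue, or roughly a hundred cells' worth in tumour and perhaps 15 to 30 ng of protein before losses. With one region per well and a sensitive instrument, I might see 2,000 to 4,000 protein groups in tumour and 1,000 to 3,000 in stroma. Those are loose estimates, since the instrument and block age could shift them considerably.

The preparation suits that scale. An hour at 95 °C should reverse enough crosslinks for digestion, DDM and single-well handling limit adsorption, and a sound seal should preserve the 10 µL. A piece that misses its well would resemble a membrane blank and stand out from its four companions, so I am unlikely to mistake it for biology. Randomised runs and pooled controls cover drift, while pairing absorbs much of the variation in fixation.

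Interpretation is harder because equal areas contain unequal amounts of cellular material. Stroma has fewer cells and more poorly soluble matrix, so a protein could look tumour-enriched simply because the tumour wells yielded more peptide. I can recognise that in the data I am already collecting, as histones and most other cellular proteins would shift together, and stromal dropouts would cluster among faint signals. Stray tumour in a stromal cut would tend to shrink differences, and should show up as keratin 8 and EPCAM.

I'll go ahead with the bench plan unchanged. After normalising, I'll summarise the regions to one value per compartment per block, giving eight pairs for the FDR-corrected tests. I'll read the hits as differences in tissue composition, trusting most those that are consistent across blocks and stand apart from the shift in histones. A faint protein missing from stroma will count only as undetected there.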